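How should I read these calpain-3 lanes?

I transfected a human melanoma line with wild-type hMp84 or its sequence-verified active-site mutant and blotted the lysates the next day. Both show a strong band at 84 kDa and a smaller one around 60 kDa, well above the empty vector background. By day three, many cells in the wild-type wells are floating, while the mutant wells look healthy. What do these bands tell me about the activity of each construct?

By themselves they say little about activity. Similar lanes are what you should expect for this splice variant in melanoma cells, and they do not mean that your mutation failed.

The familiar picture of an intact mutant comes from muscle calpain-3, where self-cleavage dominates. A catalytic substitution eliminates only that route, so anything else in the cell can go on cutting the protein. This is the likely explanation for hMp84, although the evidence is thin and no responsible enzyme has been identified.

Repeat the three transfections with matched harvests at 24, 48 and 72 hours. Blot the floaters separately, since wild-type protein may persist there after disappearing from the monolayer. Put duplicate samples straight into denaturing buffer to rule out breakdown after lysis.

Then express the fragments as a share of fragment plus full-length signal. If the mutant's share is unchanged, other proteases probably account for it. If it is reduced, both routes probably contribute. Any fragment that vanishes depends on hMp84 activity.

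Your detachment already suggests a functional difference. Confirm it by measuring cleavage of a substrate.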